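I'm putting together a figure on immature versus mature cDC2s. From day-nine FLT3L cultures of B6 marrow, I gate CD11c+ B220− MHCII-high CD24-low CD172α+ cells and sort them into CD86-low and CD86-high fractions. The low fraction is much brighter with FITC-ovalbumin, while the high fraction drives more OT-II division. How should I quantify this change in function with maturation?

Calling that difference maturation would probably assign precursor behaviour to immature cDC2s. CD115+ CX3CR1+ cells of the DC lineage can account for half your starting gate, and choosing CD86-low events concentrates them. They load heavily with antigen yet stimulate naive T cells weakly, whereas true immature cDC2s prime CD4 cells well.

First, redefine the fractions. Add CD115, CX3CR1 and CD83, stain on ice, and set cutoffs with fluorescence-minus-one controls. Only CD115− CX3CR1− cells belong in your maturation comparison, with CD83− as immature and CD83+ as mature. Show the double positives as a third group, and report how common each is in your hands.

Next, measure one-hour FITC-ovalbumin uptake in each group at 37°C, subtracting its 4°C background. For priming, pulse the culture for 30 minutes with 100 µg/mL ovalbumin, wash and sort. Plate graded numbers with 25,000 naive OT-II cells for three to five days. Monitor viability, as precursors fare badly in co-culture.

Expect both cDC2 fractions to combine modest uptake with strong CD4 priming, so much of your contrast may disappear.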